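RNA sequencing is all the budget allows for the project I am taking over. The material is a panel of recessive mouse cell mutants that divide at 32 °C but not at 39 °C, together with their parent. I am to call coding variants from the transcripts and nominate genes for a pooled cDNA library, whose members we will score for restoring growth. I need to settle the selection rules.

I must carry truncating calls forward with the missense ones. Warm-only failure can come from having no protein, as with DIAPH3 in FM3A cells, so a substitutions-only library could lack the rescuing gene. Premature stops can deplete a transcript, so I will also check genomic DNA where a parental transcript disappears.

After confirming that candidates are homozygous and new to the mutant, I will choose genes from across cell division, including those cells can spare at 37 ��C. Their wild-type cDNAs go into the pool with empty-vector controls, to be grown at both temperatures.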